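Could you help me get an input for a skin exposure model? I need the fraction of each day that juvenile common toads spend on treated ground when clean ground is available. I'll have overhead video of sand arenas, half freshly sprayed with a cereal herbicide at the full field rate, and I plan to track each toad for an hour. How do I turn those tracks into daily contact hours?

Most people would multiply the hour's fraction by 24. For an avoided product, that can overstate contact time about twofold or more, because these toads spend roughly half the first hour on treated sand even when their daily share is a quarter or less.

Film for 24 hours instead, with infrared at night. Score one frame every 15 or 60 minutes, which keeps the group mean within about a percentage point of continuous tracking. For each toad, divide treated positions by treated plus clean positions, multiply by 24, and use those hours in your model.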